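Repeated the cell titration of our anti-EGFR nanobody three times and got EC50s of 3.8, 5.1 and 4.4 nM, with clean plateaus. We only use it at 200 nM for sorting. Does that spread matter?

No, that is very good agreement for a cell titration. Your EC50s average 4.4 nM and all fall within about 15% of that, which ordinary differences in pipetting and cell number easily explain.

At 200 nM you are roughly 40 to 50 times above the EC50, so simple binding predicts about 98% of maximal signal whichever value you take. Your sorts won't notice the difference. Report it as 4.4 ± 0.7 nM (mean ± SD, n = 3) and carry on as you are.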